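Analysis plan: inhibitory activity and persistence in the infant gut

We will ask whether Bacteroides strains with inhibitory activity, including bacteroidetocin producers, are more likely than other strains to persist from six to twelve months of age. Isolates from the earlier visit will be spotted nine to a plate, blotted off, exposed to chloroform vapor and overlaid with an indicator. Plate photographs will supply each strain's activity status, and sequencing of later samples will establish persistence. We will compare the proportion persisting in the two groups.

Activity status will be resolved before it is linked to persistence. Producers of bacteroidetocin A or B often cause irregular clearing under these conditions, sometimes far from their own position. Scoring photographs by proximity could exchange active and inactive strains and distort the comparison.

Footprints will be marked before blotting, whole plates will be photographed, and known producers will be plated separately. Ambiguous clearing will remain unassigned even when it overlaps a footprint. Each possible source will then be retested alone on duplicate plates, with a producer-free plate blotted, chloroformed and overlaid in the same run.

Runs with gaps in the control will be repeated after the technique is corrected. In valid runs, compact zones will be scored normally, and stray clearing that recurs only with a candidate will make that strain positive. If no retest clears, the original patch will be recorded as unconfirmed and will support no positive call. Streak size will not be used as a measure of strength. The persistence comparison will use the resulting yes-or-no classifications.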